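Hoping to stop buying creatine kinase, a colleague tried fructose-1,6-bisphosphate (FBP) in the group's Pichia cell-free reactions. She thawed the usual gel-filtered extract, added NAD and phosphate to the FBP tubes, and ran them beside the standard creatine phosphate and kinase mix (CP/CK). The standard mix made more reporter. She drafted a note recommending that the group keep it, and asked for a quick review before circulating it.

Her conclusion holds only for filtered extract. FBP supplies ATP through the extract's own glycolysis, and filtration probably takes away small molecules required along the way. CP/CK has no such dependence. Her supplements were a reasonable idea, but the missing components are unidentified, and NAD with phosphate does not seem to make up for them.

The essential revision is to prepare extract without filtration or dialysis. FBP can then overtake CP/CK in Pichia by around twofold, although that estimate rests on little evidence and needs her own check.

She should suspend each gram of washed cells in 1 mL of 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Cold beating with 0.5 mm zirconia beads can start at two 15-second bursts, followed by spins of 1,500 g for five minutes and 8,000 g for ten. After filtering just a portion, she should try both sources at 20 mM in each preparation, with 35% extract, one reporter and template-free controls.

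She should not carry her supplements over automatically, because NAD can hurt unfiltered reactions. Triplicates of all eight combinations, including or omitting 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, will show which to keep.

Next comes a central composite design covering FBP, magnesium, buffer, nucleotides and potassium, with squared and pairwise terms, since FBP interacts with magnesium, buffer and nucleotides. A useful starting recipe is 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. CP/CK needs separate, equally careful optimisation.

Once she has checked lack of fit and predicted R², she should confirm the recipe in independent extracts. Her note can recommend crude extract with FBP if it equals or exceeds the best CP/CK, reserving CP/CK for work that requires desalting.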